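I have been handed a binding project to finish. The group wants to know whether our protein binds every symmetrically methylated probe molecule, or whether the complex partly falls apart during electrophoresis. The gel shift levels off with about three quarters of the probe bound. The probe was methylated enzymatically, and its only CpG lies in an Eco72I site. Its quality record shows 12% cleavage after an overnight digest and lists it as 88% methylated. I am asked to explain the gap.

Before I explain a gap, I need to know that there is one. The 88% treats every surviving probe as methylated on both strands. But Eco72I only partly cuts a site methylated on either single strand, very roughly half at 1.8 units per pmol over 16 hours at 37 °C. Such probes would land in both bands.

With N unmethylated and H hemimethylated, I have 0.12 = N + hH, where h is the share of hemimethylated probe cut. Incomplete methylation runs from 0.12 to 0.12/h. Taking h as 0.5 leaves 76% to 88% symmetric probe, and the low end nearly matches the plateau.

I cannot rest a conclusion on so rough an h. I will order both strands with and without the methyl group, anneal all four pairings, and digest them beside the old probe at equal dose and time. The unmethylated duplex must cut completely and the doubly methylated one must survive. The mixed pairings will give me h.

I will also repeat the shift with the synthetic, doubly methylated duplex before blaming complex stability.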